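In embryos of the sea urchin Paracentrotus lividus, injected smad6 mRNA selectively inhibits BMP signaling at low doses but also suppresses Nodal target genes at high doses. Treating Smad6 as simply a BMP inhibitor and predicting the BMP knockdown pattern therefore misses its effect on the ventral side.

These two signals confine the ciliary band, marked by onecut/hnf6, to a strip between the ventral and dorsal ectoderm. BMP loss expands the band dorsally, whereas Nodal loss expands it on both sides. Base your prediction on the smad6 mRNA concentration in the injected solution.

- Below about 180 µg/ml, the ventral marker chordin persists, the dorsal marker msx is lost, and onecut/hnf6 spreads dorsally. Use this range to mimic BMP knockdown.
- Above about 220 µg/ml, the Nodal targets chordin and ectodermal foxA are suppressed, and onecut/hnf6 spreads throughout the ectoderm. Predict a pattern like Nodal knockdown.

The outcome between these ranges and the minimum effective dose aren't established.

The likely explanation for the ventral spread is that excess Smad6 shuts down Nodal signaling, either by blocking the response to Nodal or by reducing Nodal production. The same check works either way.

Stain embryos injected at your working dose and uninjected siblings for chordin, msx and onecut/hnf6. In situ hybridization is a workable method. Choose stages when controls show clear, localized expression. Try soon after swimming blastula for chordin, mesenchyme blastula or later for msx, and gastrula for onecut/hnf6. Judge selectivity by chordin, a direct Nodal target, because blocking either pathway removes msx.

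- If chordin is normal and msx is lost, use the BMP knockdown prediction.
- If chordin is reduced, the dose isn't selective. If it is absent, expect ventral onecut/hnf6 too. For selectivity, lower the dose or knock down the BMP receptor Alk3/6 with a morpholino.
- If both markers are normal, check the mRNA or raise the dose, then stain again.

The usual BMP-only prediction is right in this species for low-dose smad6 and for BMP2/4 or Alk3/6 morpholinos, which spare the ventral side.

Whether selectivity is lost in the same way with other Smad6 preparations, Smad7, dominant-negative receptors that share partners with the Nodal pathway, or other echinoderms isn't established. In those cases, set these thresholds aside and confirm that your dose removes a BMP target while sparing a Nodal target before adopting the BMP knockdown prediction.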